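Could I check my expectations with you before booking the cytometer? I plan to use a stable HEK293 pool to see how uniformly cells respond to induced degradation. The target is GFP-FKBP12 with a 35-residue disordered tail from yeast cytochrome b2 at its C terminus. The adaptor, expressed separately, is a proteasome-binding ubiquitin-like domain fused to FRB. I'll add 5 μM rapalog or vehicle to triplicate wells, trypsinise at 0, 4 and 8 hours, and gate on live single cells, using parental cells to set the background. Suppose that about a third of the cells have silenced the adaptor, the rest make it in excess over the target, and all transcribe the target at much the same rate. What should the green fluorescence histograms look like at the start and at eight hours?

Let's follow one target molecule. It folds, turns green and diffuses around with its tail exposed. Could that tail get it destroyed without drug? It offers the proteasome somewhere to start, but efficient degradation also needs recruitment, and FKBP12 barely binds FRB without rapalog. Basal turnover would have to push fluorescence near background to hide the response, which is unlikely. Modest turnover would simply lower everyone's starting level.

Now we add rapalog. In an adaptor-expressing cell, our molecule is tethered to the proteasome, gripped by its tail and digested. In a silenced cell, it binds drug and stays green. Trypsin never reaches it, and a brief, cold wait before acquisition allows little recovery because new GFP must be made and mature.

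At the start, we should therefore see one green peak well above parental cells, since adaptor status is still invisible. At eight hours, we expect two populations: about a third near the original position and two thirds shifted well down towards background, probably remaining somewhat above it because synthesis continues. Vehicle wells should keep one peak. We should report each population's fraction and median, because the overall median would conceal the nonresponders.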